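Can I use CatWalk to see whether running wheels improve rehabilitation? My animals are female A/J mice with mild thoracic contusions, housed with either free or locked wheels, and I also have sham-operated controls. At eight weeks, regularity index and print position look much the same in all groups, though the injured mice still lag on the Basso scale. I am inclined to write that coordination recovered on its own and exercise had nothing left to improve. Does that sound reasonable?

**Accepted answer:** Look at your shams' absolute values before writing that. Expect regularity of only about 50% and odd print positions in perfectly healthy A/J mice. Matching that baseline says little about recovery, and your Basso scores suggest these readouts are missing something.

Outcomes need to suit the strain. For A/J, start with girdle support, the share of time spent solely on both front paws or solely on both hind paws. Put four-paw support second. These can pick up shifted weight bearing in an animal whose footfall order was never tidy.

For each, take 100 × time in that stance / total analyzed time, averaged over at least three nonstop crossings per mouse. First compare locked-wheel injured mice with concurrent shams, two-sided, to establish a deficit. Then ask whether running moves values toward the shams. Adjust for speed, since exercise may change pace and slow walking keeps more paws down.

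The evidence is thin and comes from males. Label this reanalysis exploratory, and confirm it in new females with the outcomes fixed beforehand.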